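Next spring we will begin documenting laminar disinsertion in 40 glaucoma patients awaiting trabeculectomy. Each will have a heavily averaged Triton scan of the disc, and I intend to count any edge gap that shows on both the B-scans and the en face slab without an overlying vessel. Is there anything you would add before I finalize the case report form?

Require every gap to survive polarization-independent imaging. Conventional Triton detection can miss returning light, creating a false band beside the lamina that passes all your checks.

Obtain polarization-diversity scans with balanced reference powers. Using the two complex channel signals, first match your gap in |E1 + E2|², then inspect that spot in |E1|² + |E2|².

Give the form three boxes. Tick "artifact" if it fills in and "disinsertion" if it persists unshadowed. If you cannot test it, note the device and tick "suspected disinsertion; birefringence artifact not excluded."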